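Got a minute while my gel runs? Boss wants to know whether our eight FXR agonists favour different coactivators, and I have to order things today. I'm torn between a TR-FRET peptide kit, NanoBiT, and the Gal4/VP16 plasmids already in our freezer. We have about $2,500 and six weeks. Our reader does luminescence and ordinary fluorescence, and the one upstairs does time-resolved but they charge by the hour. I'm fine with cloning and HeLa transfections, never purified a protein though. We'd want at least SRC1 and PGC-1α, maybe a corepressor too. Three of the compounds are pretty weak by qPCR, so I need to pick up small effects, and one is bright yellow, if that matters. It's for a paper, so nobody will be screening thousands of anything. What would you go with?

I'd use your Gal4/VP16 plasmids. They suit your skills and budget, and transcriptional amplification helps with weak agonists.

- Fuse the SRC1, PGC-1α and NCoR interaction domains to Gal4, and the FXR ligand-binding domain to VP16.
- Today, order primers, missing cDNAs, an unfused RXRα expression plasmid, dual-luciferase reagent, stripped serum and GW4064, plus UAS and Renilla reporters if needed.
- Pilot each coactivator with and without RXRα (about 5 ng per well, 96-well plate), then hold the dose constant. In HeLa, FXR can need extra RXR to recruit coactivators, even with potent agonists.
- Allow two weeks for cloning, then run full curves on three days, normalising to GW4064 for each coactivator.
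- Wash before lysis, and spike the yellow compound into control lysate to check for quenching.

TR-FRET is better if reviewers want direct binding, but the kit, extra peptides and reader fees could swallow your budget. I'd choose NanoBiT only for kinetics, since optimising tag orientations takes time.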